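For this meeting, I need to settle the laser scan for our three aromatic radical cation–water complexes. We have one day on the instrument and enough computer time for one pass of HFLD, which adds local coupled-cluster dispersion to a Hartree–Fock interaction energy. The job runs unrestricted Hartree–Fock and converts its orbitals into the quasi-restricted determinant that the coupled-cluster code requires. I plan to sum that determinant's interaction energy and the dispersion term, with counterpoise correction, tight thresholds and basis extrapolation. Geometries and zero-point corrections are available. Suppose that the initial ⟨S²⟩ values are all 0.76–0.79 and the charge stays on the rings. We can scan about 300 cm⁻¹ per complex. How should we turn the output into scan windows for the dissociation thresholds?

A 300 cm⁻¹ window allows an error of only 150 cm⁻¹ either way, about 0.7 millihartree, on binding energies probably near 3,000 cm⁻¹. Counterpoise correction, tight thresholds and extrapolation should control the numerical errors. Charge staying on the rings removes the worry of a wrong dissociation limit, and your ⟨S²⟩ values argue against serious spin contamination.

The less obvious issue is which determinant supplies the Hartree–Fock term. The unrestricted orbitals are optimised for each system. The quasi-restricted ones are constructed afterwards, without reoptimisation, and discard spin polarisation. Even with ⟨S²⟩ near 0.75, that can raise an aromatic radical's energy by several millihartree, say 1,000–2,000 cm⁻¹. If water changes this penalty by a tenth, the interaction energy shifts by 100–200 cm⁻¹, enough to lose the threshold.

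In a full coupled-cluster calculation, single excitations and correlation within the fragments would largely repair that reference error. HFLD keeps only the dispersion between fragments, so whatever fails to cancel passes straight into your answer. The opposite danger is that unrestricted Hartree–Fock exaggerates spin polarisation differently in the complex and the bare ion, but your small contamination makes that the lesser concern. I therefore favour the unrestricted energy, with moderate confidence, and the job already computes it.

For each complex, take the counterpoise-corrected, extrapolated interaction energy from the initial unrestricted calculations and add the HFLD dispersion term, leaving the quasi-restricted determinant to serve only for that term. Include monomer deformation if the interaction energy uses frozen fragments, reverse the sign, and subtract the zero-point energy gained on binding. Centre the window on the resulting D₀, adding the neutral complex's appropriate energy offset only if your laser scheme starts from the neutral.

The method itself could still miss by a window's width, partly because Hartree–Fock overestimates water's dipole by nearly a tenth. That error should be similar across the three complexes. Scan the one with the strongest signal first, extending towards lower energy if it is already dissociating, and shift the other two windows by the offset you measure.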